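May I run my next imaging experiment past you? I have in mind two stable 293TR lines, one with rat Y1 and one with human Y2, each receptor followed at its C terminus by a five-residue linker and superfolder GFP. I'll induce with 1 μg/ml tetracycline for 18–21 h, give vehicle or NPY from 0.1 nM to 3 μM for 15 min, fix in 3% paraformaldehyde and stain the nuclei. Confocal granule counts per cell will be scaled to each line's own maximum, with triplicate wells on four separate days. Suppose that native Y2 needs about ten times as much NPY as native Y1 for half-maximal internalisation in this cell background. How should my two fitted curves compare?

Granule counting was developed for receptors that sit mainly at the plasma membrane at rest and move into bright, resolvable endosomes after agonist. It relies on the tag leaving trafficking intact, on fluorescence surviving uptake and fixation, and on the concentration range reaching a plateau. The question is whether these constructs have those properties.

The first possible risk is the C-terminal fusion, since both receptors use their tails to recruit arrestin. However, recruitment depends chiefly on phosphorylated motifs within the tail, which remain present, and neither receptor is known to need a free extreme terminus for uptake. Superfolder GFP folds well, has little tendency to aggregate, and should remain visible after 15 min of uptake and paraformaldehyde fixation. Erasing the difference would require a tenfold potency change selective for one receptor, which is unlikely.

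The second is induced expression. Abundant receptor could saturate arrestin or deplete peptide at the lowest doses, and the lines may express unequally. Internalisation has little amplification, though, so its midpoint is less sensitive to receptor number than that of a second-messenger response. A modest shift is plausible, but loss of a whole log unit is not expected.

The third is scaling. Y1 may show more basal granules and Y2 a different maximal count, but fitting each baseline and scaling to each maximum leaves the midpoints unchanged, provided that both curves plateau. With Y1 responding at roughly low nanomolar concentrations and Y2 at tens of nanomolar, 3 μM gives ample room.

Both curves should therefore be rising sigmoids, with Y2 lying about tenfold to the right of Y1, corresponding to a pEC50 about one unit lower. Both will reach 100% by construction, so the comparison will report relative potency without showing which receptor internalises more completely.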